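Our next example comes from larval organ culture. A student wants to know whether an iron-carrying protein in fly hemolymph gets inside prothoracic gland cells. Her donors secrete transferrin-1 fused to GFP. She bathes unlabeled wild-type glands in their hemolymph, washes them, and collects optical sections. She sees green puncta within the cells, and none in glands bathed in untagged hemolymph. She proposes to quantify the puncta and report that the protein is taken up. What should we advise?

She should go ahead and quantify her images. Have her keep the microscope settings constant, measure signal inside the cell boundaries, subtract the background from her untagged controls, and repeat with independent batches of hemolymph.

You may remember that this design can mislead when the carrier is ferritin. There, a few tags accompany thousands of iron atoms, so a useful amount of iron could enter with too little GFP to see. The tag might obstruct entry as well. A dark gland then settles nothing, and we turn to rescuing iron-starved glands that have normal trafficking.

But look at her donors. They make tagged transferrin, which carries about one label per iron atom, roughly a thousand times more than ferritin does. Her internal puncta also show that the tag allows entry. And her question concerns where the protein goes, which is what the tag reports. She has no need of starved recipients to answer it. She can report transferrin uptake, keeping the claim to the protein, since brightness does not measure usable iron.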